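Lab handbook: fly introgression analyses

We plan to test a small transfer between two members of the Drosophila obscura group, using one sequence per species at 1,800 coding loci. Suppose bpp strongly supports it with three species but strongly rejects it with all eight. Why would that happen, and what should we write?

With single sequences, verdicts on weak introgression can flip with the species and other events included. The reason is unknown. Poorly constrained population sizes, mixed haplotypes and ancestral flow assigned to a descendant are untested possibilities.

1. Fit three, about five and all eight species with unchanged priors, because triplets alone hide reversals.
2. Fit the larger sets with and without other major events, because the model matters too.
3. Report conflicting verdicts, like those supposed here, as unresolved, because the comparison cannot tell you which is true.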